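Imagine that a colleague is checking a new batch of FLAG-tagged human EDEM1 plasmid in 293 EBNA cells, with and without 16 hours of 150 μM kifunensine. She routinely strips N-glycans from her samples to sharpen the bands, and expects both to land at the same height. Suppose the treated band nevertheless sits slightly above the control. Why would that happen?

Overexpressed EDEM1 can behave this way after long, high-dose kifunensine treatment, and the reason is unknown. Its signal sequence is cleaved slowly, and the drug may delay cleavage further, leaving a larger form. Alternatively, the protein may gain a modification that survives the digest. What is certain is that mannose on N-glycans cannot explain a gap once those glycans are completely gone.

Her two lanes do not yet show that removal was complete. She should rerun denatured vehicle and treated lysates on a single gel, each with and without PNGase F, using more enzyme or a longer incubation than before. The digested samples belong side by side, at similar EDEM1 loads.

If the gap now closes, she should put the earlier one down to leftover N-glycans. If it remains, mannose may still explain part of the undigested shift, and N-terminal mass spectrometry is the first thing to try for the signal sequence idea. Until she has direct evidence, she should report an additional, unidentified change in the protein.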